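Anyone imaging metabolism would assume that a fluorescent lactate sensor must be read in living tissue, because fixation lets the lactate escape. In fly brains, however, resting differences between genotypes stay visible after brief cold fixation, possibly because the sensor is held in shape.

Coral biologists have similar grounds to dismiss viability dyes once formalin has killed their algae. Yet algae fixed alive reportedly still keep out trypan blue, while those already dead turn blue. The reason is unknown. Both measurements depend on something that outlasts the treatment.

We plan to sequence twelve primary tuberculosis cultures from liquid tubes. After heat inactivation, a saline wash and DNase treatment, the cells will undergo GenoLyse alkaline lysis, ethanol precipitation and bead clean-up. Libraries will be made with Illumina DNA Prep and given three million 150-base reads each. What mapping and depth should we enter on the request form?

When processing appears to erase the very property being read, forecasts tend to be too gloomy. Alkali corresponds to the fixative, and the double strands needed for tagmentation to the sensor's signal. Predicting empty libraries would send us needlessly to a long CTAB extraction.

The imaging cases only justify trying. It is a separate fact that this route can match CTAB, and whether the usable DNA survives or re-forms is unknown. Enter about 80% mapped reads and 65× median depth, provisionally, since the evidence is limited to pooled cultures.

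1. Extend the kit's 95°C incubation to ten minutes, then spin at 21,000 × g for ten minutes.
2. Mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol. Hold at −20°C for an hour.
3. Pellet, wash with 70% ethanol, dry, dissolve in 20 µL of water, and clean with 20 µL of AMPure XP beads.
4. Screen by PCR for a roughly 600 bp mycobacterial target. This catches Xpert buffer extracts, which fail despite high yields.
5. Sequence a few cultures first, and revise the forecast from them.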